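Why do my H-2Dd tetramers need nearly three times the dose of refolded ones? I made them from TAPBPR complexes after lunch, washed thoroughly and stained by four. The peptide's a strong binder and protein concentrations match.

My best bet is incomplete peptide exchange. TAPBPR holds the groove open and weakens peptide binding, so H-2Dd loads slowly, and a couple of hours may leave sites unloaded even with a strong binder. Washing removes only released TAPBPR. What stays bound counts toward your protein concentration, so matching concentrations can hide fewer working sites.

Next time, add a tenfold molar excess of fresh peptide over MHC, leave it overnight at 4°C, and wash on a 100 kDa filter. Don't count on more peptide or warmth to replace that time. Keeping about 1 µM peptide in the final buffer helps keep the sites loaded.

The quickest test is to give half of today's prep more peptide overnight, wash it, and titrate it beside the untreated half and the refolded tetramer, matched by fluorophore concentration. Better staining points to exchange, and the TAPBPR band at 45 to 50 kDa should disappear on SDS-PAGE. Run free TAPBPR alongside, since it migrates near the heavy chain. If the band remains, load for longer.

If nothing improves, suspect underfilled streptavidin. Check biotinylation by gel shift, calculate the 4:1 ratio using the mass of the whole MHC/TAPBPR complex, and add streptavidin in small portions. Less likely, the empty complexes have deteriorated in storage, which a fresh batch would reveal.

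If the gap persists, load the monomer first, remove TAPBPR by size exclusion, and then tetramerize. Even TAPBPR-free exchanged H-2Dd can need two to three times the refolded dose, so if it stains cleanly, just use it at its titrated concentration.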